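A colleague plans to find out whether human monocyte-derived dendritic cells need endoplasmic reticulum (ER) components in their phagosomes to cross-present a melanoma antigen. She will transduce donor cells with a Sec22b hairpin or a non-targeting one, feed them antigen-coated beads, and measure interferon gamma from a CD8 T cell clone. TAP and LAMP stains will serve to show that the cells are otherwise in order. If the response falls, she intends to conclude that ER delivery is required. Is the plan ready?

The plan needs two more stains and a narrower conclusion. In mouse dendritic cells grown from bone marrow with GM-CSF, the Sec22b hairpin TRCN0000115089 nearly erases peripheral staining for the storage endosome markers IRAP (insulin-regulated aminopeptidase) and syntaxin 6. TAP and LAMP look normal in those cells, so her chosen controls would miss such a change. Losing IRAP is itself enough to speed phagosome maturation and weaken cross-presentation, even with ER proteins arriving normally.

The marker loss isn't established for human cells or her hairpin, but she should not assume that they escape it. She should co-stain Sec22b with IRAP, and Sec22b with syntaxin 6, in both groups. She should then image everything at the same unsaturated confocal settings and plot each marker against the Sec22b left in each cell.

If well-depleted cells keep both markers, her intended reading is reasonable on this score. If the markers fall markedly, she should report that the knockdown lowers cross-presentation, and name ER delivery as the cause only once separate evidence supports it.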